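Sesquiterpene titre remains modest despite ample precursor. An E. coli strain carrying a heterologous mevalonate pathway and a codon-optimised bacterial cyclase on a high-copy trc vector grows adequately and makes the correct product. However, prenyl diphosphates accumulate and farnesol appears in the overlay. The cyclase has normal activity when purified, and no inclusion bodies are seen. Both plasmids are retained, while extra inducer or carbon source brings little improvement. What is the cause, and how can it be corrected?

The likeliest cause is insufficient cyclase, since trc can make too little even with a codon-optimised gene at high copy. Accumulated FPP is hydrolysed to farnesol by host phosphatases and also inhibits mevalonate kinase, probably slowing the whole pathway. An absence of inclusion bodies does not demonstrate good expression.

Move the cyclase to a T7 promoter in a DE3 version of your host, which supplies T7 RNA polymerase. Keep the mevalonate pathway moderately expressed, for example under lacUV5 on a p15A plasmid. Titre can rise about threefold, but some enzymes gain little, so include a trc control in the same host.

Run a western blot of total and soluble fractions at about 4 and 24 hours after induction, with purified enzyme as the standard.

- If cyclase remains scarce, screen 10 to 20 ribosome binding sites designed for that coding sequence, or make the first 10 to 15 codons more AT-rich. An N-terminal MBP or SUMO fusion is a good fallback.
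- If it appears and then declines, suspect degradation, and produce at 20 to 25°C or use a stabilising fusion.
- If it is abundant and soluble but FPP stays high, slow turnover is probably limiting. Confirm activity in lysate, then try fusing it to FPP synthase or screening homologues.

Judge variants by both titre and the ratio of product to farnesol, which should rise together. Once expression improves, tune the mevalonate pathway until little farnesol remains, since excess prenyl diphosphates are toxic. Deleting phosphatases is less useful because several overlap in activity.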